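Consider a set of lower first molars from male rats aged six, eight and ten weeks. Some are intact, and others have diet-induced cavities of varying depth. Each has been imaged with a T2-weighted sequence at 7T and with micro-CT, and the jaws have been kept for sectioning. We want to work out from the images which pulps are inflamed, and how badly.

T2-weighted signal depends on the amount and mobility of tissue water. Edema can raise it, but brightness is informative only where healthy tissue would be darker. In young rats, sound pulp horns are already bright, possibly in response to cusp wear, though that is unproven. The sparse inflammation under moderate caries looks similar. A finding that is about equally common with and without disease cannot separate the two, so a bright horn neither establishes nor excludes early pulpitis.

It follows that we first need a map of normal brightness from sound teeth of the same age. We also need independent staging, so we classify lesions on micro-CT as middle-third, inner-third or exposed. Any scans before six weeks would be kept apart because apices may be open.

As inflammation advances, typically under inner-third lesions, more coronal pulp becomes bright. Adding bright voxels beside an already bright horn enlarges the area without necessarily changing the maximum. We therefore read extent across adjacent slices.

At an exposure, severely inflamed tissue turns dark, perhaps because it holds less free water. Signal thus does not climb steadily with severity, and focal darkening must not be taken for recovery.

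To measure that darkening, we need a reference, since scanner units are arbitrary. Other pulp is unsuitable because it differs naturally from the horn and may be inflamed. Muscle serves, provided T2 maps show it is stable across animals and ages:

Ratio = maximum pulp intensity beneath the lesion / maximum deep masseter intensity in the same slice.

We use maxima because included dentin lowers a mean, and a local region because one bright neighboring voxel could mask the darkness.

For extent, a candidate measure is:

Spread = coronal pulp voxels above a muscle-normalized threshold / all coronal pulp voxels.

Sound controls supply the threshold and normal range. This fraction is unvalidated and the underlying evidence is thin, so we require held-out sound teeth to be negative and compare with CD43 and CD68 staining. Early pulpitis remains a question for histology.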